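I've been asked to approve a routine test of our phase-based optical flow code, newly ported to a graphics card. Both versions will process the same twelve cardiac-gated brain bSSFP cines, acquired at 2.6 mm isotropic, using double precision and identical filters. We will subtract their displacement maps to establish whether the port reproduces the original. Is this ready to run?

Rounding is the obvious worry, but both versions use double precision, so it should be negligible.

I pause longer over large voxels feeding a method that deduces movement from brightness. Where a voxel holds two materials, a fluctuating signal can pass for motion. This is probably why brain displacement can come out too high beyond about 1.8 mm, even with matrix and smoothing matched, and these maps may well be inflated.

For that to mislead me, though, I would have to interpret the amplitudes or compare different acquisitions. Here each file is compared with itself. A faithful port must return whatever the original returns, including any exaggeration, so coarse voxels cannot make two equivalent calculations disagree. I'll keep the twelve files, set a numerical tolerance beforehand, and approve the port if the voxelwise differences fall within it.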